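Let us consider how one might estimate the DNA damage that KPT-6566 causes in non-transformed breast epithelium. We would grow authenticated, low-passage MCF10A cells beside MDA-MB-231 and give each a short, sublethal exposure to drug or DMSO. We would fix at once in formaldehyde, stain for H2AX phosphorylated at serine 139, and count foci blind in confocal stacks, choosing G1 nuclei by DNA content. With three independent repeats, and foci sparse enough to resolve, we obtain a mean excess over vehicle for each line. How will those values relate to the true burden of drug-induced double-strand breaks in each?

The comparison depends on both lines turning a break into a visible focus with similar efficiency. If MCF10A signalled damage poorly, it would look spared and the drug would seem falsely cancer-selective. To manufacture a twofold difference, though, it would have to miss about half its breaks. MCF10A has functional ATM signalling and readily forms γH2AX foci, and DNA-PK provides a second route to the same phosphorylation. Its known CDKN2A deletion affects cell-cycle control and does not prevent this step. With authenticated, low-passage cells, such a deficit is unlikely.

Another concern is that KPT-6566, besides inhibiting PIN1, releases a quinone-like product that generates reactive oxygen species. The resulting single-strand lesions can give γH2AX at stalled replication forks without a double-strand break. That could matter considerably in S phase, but your G1 selection removes most of it, and a short, sublethal exposure limits apoptotic staining. A few early S-phase cells will pass a DNA-content gate, but discrete foci in the remaining nuclei should mostly represent breaks.

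Timing also matters a little. Foci take minutes to become visible and can outlast rejoining, so immediate fixation misses the newest breaks while counting some that have just been sealed. This limits absolute accuracy, but there is no particular reason to expect it to conceal damage selectively in MCF10A.

Your excess counts should therefore track the drug-induced double-strand breaks in both lines, at roughly one focus per break, and a clearly lower MCF10A value would most likely mean fewer breaks. The values describe the burden in G1 cells around fixation, so they exclude replication-associated damage and breaks repaired earlier. Set the G1 gate separately for each line, and report foci per unit DNA as well as per nucleus, since MDA-MB-231 carries roughly a third more DNA than near-diploid MCF10A.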